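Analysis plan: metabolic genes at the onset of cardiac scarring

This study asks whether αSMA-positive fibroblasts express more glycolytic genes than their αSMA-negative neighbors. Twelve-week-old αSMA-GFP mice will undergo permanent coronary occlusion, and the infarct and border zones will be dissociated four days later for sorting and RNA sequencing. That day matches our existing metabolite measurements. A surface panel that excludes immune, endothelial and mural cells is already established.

The natural first choice is to split fibroblasts by GFP. At day 4, however, we expect a largely genuine positive fraction that leaves roughly 80% of αSMA-containing cells in the comparator, masking metabolic differences.

Because that expectation rests on sparse evidence, we will first co-stain day-4 fibroblasts for GFP and αSMA alongside injured nontransgenic, uninjured and fluorescence-minus-one controls. We will measure the fraction of αSMA-positive cells with GFP (s), of GFP-positive cells with αSMA (v), and of fibroblasts with αSMA (p). Negative-gate contamination equals p(1 − s) / (1 − ps/v).

Unless s and v exceed our working target of 90% and contamination is under 10%, we will sort on αSMA antibody. Waiting until day 10 should improve agreement but would lose the match to our metabolite data.

After viability and surface staining, cells will be fixed, permeabilized and stained under RNA-preserving conditions with RNase inhibitors. The comparator must lack both αSMA and GFP. We will pilot RNA quality, use fixation-compatible extraction and libraries, and verify αSMA protein and Acta2 RNA in each fraction before sequencing.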